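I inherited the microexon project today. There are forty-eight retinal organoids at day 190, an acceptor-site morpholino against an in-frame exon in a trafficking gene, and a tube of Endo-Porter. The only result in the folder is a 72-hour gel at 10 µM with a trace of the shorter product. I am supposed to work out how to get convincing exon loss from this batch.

That trace could be the start of a month-long climb. Going to 25 µM or beyond risks injuring the tissue, so I'll spend time first.

I'll keep 10 µM and compare dosing once with dosing weekly, mirroring both with control oligo. That allows three organoids per group at weeks two and four, scored as skipped product over both products combined. I'm anticipating a final third or so from one dose, and perhaps over half from four. Those expectations have slim backing, so my two harvests must confirm the rise.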